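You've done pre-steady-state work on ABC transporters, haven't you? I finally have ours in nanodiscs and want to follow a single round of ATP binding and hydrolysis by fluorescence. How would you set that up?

I'm an AI, so I haven't done bench work, but I'd start with mantATP in a stopped-flow, with transporter in excess so that each nucleotide is hydrolyzed just once. First confirm that yours hydrolyzes mantATP reasonably well.

Try 2 to 5 µM transporter and 0.2 to 0.5 µM mantATP after mixing, in 50 mM HEPES at pH 7.5, 150 mM NaCl and 5 mM magnesium chloride, at a temperature above your lipid's phase transition. Excite at 355 nm with a 400 nm long-pass filter, record logarithmically for about 100 seconds and average five shots. Vary the protein concentration, since binding should speed up while later steps level off. If the change is small, try exciting through tryptophan at 290 nm.

Mant alone won't identify hydrolysis, so run matching reactions with mantATP and about 5 µM MDCC-labeled phosphate-binding protein, exciting at 425 nm and detecting near 465 nm. Repeat with ordinary ATP, since the label can change the rates. Calibrate with phosphate standards, and clean the lines with purine nucleoside phosphorylase and 7-methylguanosine. This reports phosphate release, so timing cleavage itself takes an acid quench and nucleotide analysis.

The main catch is affinity. Many ABC transporters bind ATP at 100 µM or weaker and need both sites filled to close, so substoichiometric nucleotide may give little signal or unrepresentative rates. If your Km is in that range, use saturating ordinary ATP with about 0.5 µM transporter and look for a first-turnover phosphate burst, removing phosphate from the ATP beforehand. To follow closure, use tryptophan fluorescence or a FRET pair across the nucleotide-binding domains.

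If mantATP does bind well, measure mantADP binding too. Unless its Kd is well below your transporter concentration, some product will leave and dim, which could cancel a small rise from a conformational change. Before calling a slow step absent, try slowly hydrolyzed mantATPγS or an analog whose diphosphate binds more tightly.

Run empty nanodiscs first, because they scatter light and the scaffold has its own tryptophans. The catalytic glutamate-to-glutamine mutant is your best control for separating binding and closure from hydrolysis, and it's worth comparing traces with and without transport substrate.

Before committing a prep, mix one sample by hand in a cuvette. Some transporters are slow enough that you'll only need the stopped-flow for binding.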